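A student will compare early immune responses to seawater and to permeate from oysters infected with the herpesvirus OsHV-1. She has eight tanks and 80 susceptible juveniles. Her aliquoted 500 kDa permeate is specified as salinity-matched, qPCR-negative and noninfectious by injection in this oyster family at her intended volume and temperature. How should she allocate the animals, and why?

A good answer notes that the design relies on depleting an agent that can act fully at low levels. Where a little suffices, a large reduction may leave the outcome unchanged. Genetically repaired mycobacteria, for instance, can grow normally in amoebae with undetectable amounts of a needed protein, probably because traces are enough.

Here, that would require a remaining dose sufficient to cause disease. A 750 kDa membrane can leave one, passing about 5% of OsHV-1 with little loss of lethality. Her batch, however, comes from the recommended 500 kDa cutoff and already meets the deciding criterion, an infectivity test under her own conditions.

No animals need be diverted to membrane calibration. She should randomise ten oysters to each tank, assign four tanks to each treatment, and analyse the responses with tank as the experimental unit.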